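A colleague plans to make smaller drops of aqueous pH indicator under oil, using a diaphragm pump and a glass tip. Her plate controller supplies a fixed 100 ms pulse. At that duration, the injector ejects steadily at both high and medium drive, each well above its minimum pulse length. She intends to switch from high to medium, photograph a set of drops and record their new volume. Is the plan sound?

At a fixed pulse length with stable ejection, less pressure moves less liquid. Turning the drive down is counterproductive when one is seeking a pulsed pump's very smallest repeatable drop, because the weaker setting needs a longer pulse. Her pulse stays at 100 ms and is comfortably long enough at both settings, so that penalty does not apply.

The plan is sound. She should switch to medium drive, calculate V = πd³/6 from the diameters of replicate round, intact drops, and use their mean as her new dose.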